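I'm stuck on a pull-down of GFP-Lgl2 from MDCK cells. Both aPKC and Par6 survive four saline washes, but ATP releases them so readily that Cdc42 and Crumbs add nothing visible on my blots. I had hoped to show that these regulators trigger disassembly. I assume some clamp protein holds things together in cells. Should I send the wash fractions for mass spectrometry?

Washing, adding ATP and then hunting lost partners is the customary route, but it overlooks lost ADP. Once washes empty the kinase's pocket, ATP skips the slow nucleotide exchange that Cdc42 and Crumbs appear to control.

Postpone the mass spectrometry. Incubate half your beads in 10 µM ADP with 10 mM MgCl₂, and half in magnesium buffer alone. Without rinsing, add 100 µM ATP with or without regulators. Loaded beads should now need the regulators for efficient release, although that only indirectly implicates exchange. Pursue your clamp if loading changes nothing.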